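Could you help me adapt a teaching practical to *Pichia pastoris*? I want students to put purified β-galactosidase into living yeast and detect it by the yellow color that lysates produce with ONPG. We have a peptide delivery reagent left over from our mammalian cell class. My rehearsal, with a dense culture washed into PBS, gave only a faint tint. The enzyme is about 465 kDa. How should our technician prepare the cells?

Start with intact cells, however bulky the enzyme seems. The peptide Xfect delivers it into intact *Saccharomyces cerevisiae* and *Candida utilis* about as well as into spheroplasts, so wall digestion may only give your students fragile cells.

Change the buffer first, to 10 mM MES, pH 6.0, without salt, and harvest from YPD below OD600 1. Premix 4–5 µg enzyme with Xfect for 30 minutes, then give cells an hour's exposure.

These conditions are only starting points for *Pichia*. Compare MES with PBS at early and mid-log phase, including peptide-free controls and removing surface enzyme with trypsin before lysis.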